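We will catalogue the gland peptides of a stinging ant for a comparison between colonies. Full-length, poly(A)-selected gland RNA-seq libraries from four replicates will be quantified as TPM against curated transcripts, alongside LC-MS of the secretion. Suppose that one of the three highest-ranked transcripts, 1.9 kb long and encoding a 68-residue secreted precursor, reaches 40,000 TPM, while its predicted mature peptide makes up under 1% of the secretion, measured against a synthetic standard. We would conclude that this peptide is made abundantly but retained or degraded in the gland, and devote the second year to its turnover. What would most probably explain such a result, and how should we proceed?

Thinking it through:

The turnover conclusion assumes that the TPM measures messages encoding the peptide and that LC-MS captures the peptide actually made. Four replicates make sampling noise unlikely, but they would all share an annotation error. The synthetic standard controls for ionisation of the predicted molecule, although it would miss a differently cleaved or modified form. Also, 40,000 TPM is only 4% of transcripts, so ordinary differences in translation and peptide mass could explain part of the gap.

The transcript's proportions offer a more specific clue. A 68-residue precursor needs only 207 nucleotides including the stop codon, leaving almost 90% of this sequence noncoding. That is unusually long for a highly expressed venom peptide message. TPM credits reads from anywhere along the reference to the whole entry, so length normalisation does not help if they come from a separate RNA matching the supposed untranslated region. This could be an overlapping transcript, a repeat or a misjoined fragment of mitochondrial ribosomal RNA, which readily survives poly(A) selection in insects. Curation of the coding sequence would not exclude these, and libraries covering whole transcripts do not guarantee that reads fall evenly across the reference.

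The most probable explanation is therefore an inflated transcript estimate, with most reads arising outside the coding region. Confidence in this is moderate, since an unrecognised mature form remains credible, but both are likelier than retention or degradation.

Before committing the second year, the existing reads should be plotted along the transcript and abundance recalculated from coding regions alone for all the precursors. If this one falls in rank, the discrepancy is resolved. If it stays high, the LC-MS data should be searched for alternative cleavage, amidation, glycosylation and disulfide-linked forms. Turnover merits a project only if the gap survives both checks.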